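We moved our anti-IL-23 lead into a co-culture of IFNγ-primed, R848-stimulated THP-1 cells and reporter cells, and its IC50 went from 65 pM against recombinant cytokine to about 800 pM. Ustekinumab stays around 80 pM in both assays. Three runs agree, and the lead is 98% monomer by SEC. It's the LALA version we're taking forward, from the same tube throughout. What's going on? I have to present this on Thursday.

My best bet is the LALA Fc. IL-23 secreted continuously beside reporters appears harder to neutralize than cytokine premixed with antibody. A wild-type IgG1 like ustekinumab can offset that by binding CD64 on primed THP-1s and catching IL-23 at its source. LALA prevents this anchoring, so a roughly tenfold rise fits a healthy antibody.

Before Thursday, titrate both antibodies premixed with cell-free THP-1 supernatant and recombinant IL-23 at matched activity, with IL-12-only wells alongside. Your lead should return to about 65 pM. If you have its wild-type version, run that in co-culture, where it should stay near baseline. Also try a CD64-blocking F(ab')2, which should weaken ustekinumab if CD64 is responsible. If neither implicates the Fc, compare on-rates.

If the shift persists in supernatant, consider these causes:

1. The epitope differs. Recombinant IL-23 is often a tagged or linked construct, and its glycosylation can differ. Expect a shifted curve that still reaches full inhibition. Check the datasheet and retest against an unlinked, mammalian-expressed heterodimer.

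2. IL-12 contributes to the signal. IFNγ plus R848 can induce it, and ustekinumab blocks it while a p19 antibody won't. Expect a shallow curve or raised floor. Check whether your reporter responds to IL-12, and if so, add an IL-12-specific blocker.

3. Free p40 soaks up the lead. This applies only if it binds free p40, and more avidly than ustekinumab does. Spiking excess p40 into the recombinant assay would reveal it.

I'd present a reproducible twelvefold shift with Fc format as the likely but unconfirmed cause, show the full curves, and propose the matched Fc comparison as the deciding test, followed by primary-cell IL-23. I wouldn't drop LALA over this alone, since competing human IgG could shrink the gap and any clinical benefit of anchoring is unproven.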